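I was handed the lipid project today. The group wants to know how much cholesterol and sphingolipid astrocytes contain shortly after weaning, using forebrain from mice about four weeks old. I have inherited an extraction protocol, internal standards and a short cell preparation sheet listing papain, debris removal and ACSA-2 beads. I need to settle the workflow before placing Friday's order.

I must pull out O4-positive cells before any ACSA-2 beads go in. Otherwise oligodendroglia could be a third of my cells, and I would credit their lipids to astrocytes. Clearing debris leaves those intact cells behind.

So I'll label with anti-O4 beads, run the column, keep the flow-through and washes, and select astrocytes from those. That should move purity from about three fifths to about 85%. There is little evidence behind that expectation, so I'll split my first suspension, deplete half, and compare ACSA-2 and O4 staining in the two eluates.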